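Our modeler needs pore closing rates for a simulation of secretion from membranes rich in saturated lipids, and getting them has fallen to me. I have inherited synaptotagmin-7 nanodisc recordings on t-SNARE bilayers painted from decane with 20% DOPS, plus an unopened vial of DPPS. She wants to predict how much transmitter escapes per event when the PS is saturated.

The obvious move is painting DPPS, or borrowing the DOPS rates. But DPPS hardly dissolves in decane and DOPS packs differently, so either could have her simulating the wrong membrane.

I will suspend each composition in water at 30 mM, add 1 µL of t-SNARE liposomes per 5 µL, and dry that across the aperture for 60 minutes under vacuum. Next I will fill trans, push buffer through the blockage, fill cis, and reseal using a brush dipped in decane alone. I will fit rates from these membranes, flagging their final composition as unmeasured.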